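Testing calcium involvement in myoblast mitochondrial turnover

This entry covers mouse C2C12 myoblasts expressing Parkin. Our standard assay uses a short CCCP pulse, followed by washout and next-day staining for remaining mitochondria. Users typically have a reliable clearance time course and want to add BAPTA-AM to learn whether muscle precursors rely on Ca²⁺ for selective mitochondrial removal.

Use only a BAPTA-AM concentration that you have shown to preserve general autophagic flux in myoblasts. The customary 10 µM can stop bulk degradation and so imitate a selective defect.

1. Compare vehicle with 2.5, 5 and 10 µM. The middle value is borrowed from Parkin-expressing RPE1 cells and may not transfer.
2. Match loading and exposure to the clearance assay, because both affect how much chelator accumulates inside cells.
3. Include cultures with and without CCCP, because basal and induced autophagy may respond differently.
4. Give half of each set 200 nM bafilomycin A1 for about 2 h. This traps the LC3-II that lysosomes would have destroyed.
5. Blot, normalize for loading, and compute flux as LC3-II with bafilomycin minus LC3-II without. Single lanes confuse increased formation with failed breakdown.
6. Score clearance where flux remains close to vehicle across replicates. Other doses cannot show specificity, so if only they work, leave the question open.
7. Confirm a positive result by silencing the mitochondrial Ca²⁺ uniporter, since preserved flux does not exclude other drug effects.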